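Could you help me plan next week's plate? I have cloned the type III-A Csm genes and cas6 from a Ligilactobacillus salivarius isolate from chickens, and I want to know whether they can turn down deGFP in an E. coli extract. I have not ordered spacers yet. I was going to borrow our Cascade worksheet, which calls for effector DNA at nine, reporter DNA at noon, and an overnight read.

Remove the morning incubation from that worksheet. It improves Cascade silencing, yet it can abolish detectable silencing by Csm. Pipette 1 nM effector-and-array plasmid and 0.5 nM reporter into the extract together, with any expression helpers, and read straight away for 16 hours at 29°C. Order several spacers complementary to the beginning of the deGFP message, as a working complex may miss a distant site. That preference is tentative, so let your own guides test it. Score each against a nontargeting spacer after blank subtraction, and try further early sites if none works.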